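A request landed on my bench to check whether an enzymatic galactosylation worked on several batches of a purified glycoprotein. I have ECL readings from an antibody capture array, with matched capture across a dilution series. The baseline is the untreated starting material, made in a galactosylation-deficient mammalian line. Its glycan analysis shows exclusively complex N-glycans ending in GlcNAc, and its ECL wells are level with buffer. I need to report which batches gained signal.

The starting material should stay as my baseline, with the threshold at its replicate mean plus three standard deviations.

Before settling on that, I asked myself when a galactose-free glycoform fails as a blank. The case I know of is yeast-expressed protein showing only high-mannose N-glycans. It can attract ECL, GSL-1 and EEL, and for ECL and GSL-1 it may read higher than protein that does have galactose. Successful batches could then fall below the threshold and look like failures. Not every lab sees this, so the way to know is to measure the proposed blank with the lectin in use.

My starting material has only complex glycans, so the suspected high-mannose ligand is missing. More decisively, it has been captured and gives no ECL signal above buffer. Nothing is inflating this baseline, and a new control would add little.

I will read the batches on the rising part of the dilution curve and report those over the threshold as having gained ECL binding. Routine mass spectrometry can confirm the added galactose.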